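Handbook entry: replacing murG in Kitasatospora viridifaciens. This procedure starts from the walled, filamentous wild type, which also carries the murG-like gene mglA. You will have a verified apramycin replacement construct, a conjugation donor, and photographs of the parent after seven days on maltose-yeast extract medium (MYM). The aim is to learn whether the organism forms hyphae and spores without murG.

A murG mutant can be unrecoverable on MYM yet grow normally there once established, so missing colonies do not prove essentiality.

1. Select at 30°C on L-phase medium (LPMA, 20% sucrose), because it permits recovery. The reason remains untested, so plate on MYM alongside for comparison.
2. Restreak and screen on LPMA, because murG disappears only at the second crossover.
3. Confirm complete loss by PCR, since these cells carry multiple chromosomes.
4. Transfer promptly to MYM to score hyphae and spores, because prolonged osmotic stress can select variants that grow without walls.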